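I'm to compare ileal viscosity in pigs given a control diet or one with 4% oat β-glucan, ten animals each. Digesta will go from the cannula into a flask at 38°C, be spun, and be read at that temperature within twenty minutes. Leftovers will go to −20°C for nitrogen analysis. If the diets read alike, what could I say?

A null result makes me ask what happens between animal and instrument, since a spell of heat or cold can suppress a property without visibly changing the sample. With β-glucan, freezing can mask almost all the thickening, probably through aggregation. That is why thawed samples, controls included, are read before and after 10 minutes at 80°C.

But that requires freezing before the reading, and only my leftovers get frozen. The viscometer sees fresh material at about body temperature, which is what I want for physiological values.

I'll spin and measure as planned, at one shear rate. If the groups match, I'll report no detectable effect of this supplement on supernatant viscosity, with a confidence interval.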